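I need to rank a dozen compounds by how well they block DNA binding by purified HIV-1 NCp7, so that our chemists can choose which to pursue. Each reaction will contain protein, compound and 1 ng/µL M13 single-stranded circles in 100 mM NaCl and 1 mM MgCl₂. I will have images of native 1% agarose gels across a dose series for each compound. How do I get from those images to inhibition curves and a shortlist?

The usual calculation treats everything behind free DNA as bound, but here that would rank your compounds by their effect on aggregation. NCp7 compacts individual M13 circles, and those complexes run ahead of free DNA. Trailing material forms separately as the particles clump, so a compound could clear the wells while leaving binding intact.

1. Titrate NCp7 without compound, incubating for 30 minutes at 37 °C. Choose a clean fast band near one protein per 10 nucleotides, about 0.3 µM. If it smears, dilute protein and DNA together at that ratio in the same buffer.
2. Include free DNA, uninhibited complex and DNA with compound alone, all with matched solvent.
3. Measure migration distances and calculate the remaining shift as (sample − free DNA)/(uninhibited complex − free DNA).
4. Plot that against dose, tabulating smears and well signal separately.

A band at the free position can still carry protein, because compaction and retardation can balance. Shortlist the compounds that remove the fast shift at the lowest doses without moving DNA on their own, and take those into an independent binding assay.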